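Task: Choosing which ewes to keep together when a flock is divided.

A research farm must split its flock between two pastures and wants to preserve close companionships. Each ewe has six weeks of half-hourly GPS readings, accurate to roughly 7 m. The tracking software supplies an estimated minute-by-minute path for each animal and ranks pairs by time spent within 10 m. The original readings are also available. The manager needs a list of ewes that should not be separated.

Possible fault: The ranking may demote the closest companions. Paths smoothed one ewe at a time can reveal passing encounters, yet drift a few metres from the readings and separate animals that grazed together. For constant companions, the losses can exceed the additions.

Check: Reduce the minute data to half-hour blocks, marking a block if any minute is within 10 m. For each pair, subtract raw contacts per day from marked blocks per day. Negative values are possible despite the lenient rule, since a displacement can last throughout a block. List increases, decreases, new pairs and vanished pairs, separating regular companions from occasional associates. Smoothing is the likely cause of decreases, but confirm it by viewing the fitted distances at times when the readings show contact.

Action: Rank pairs both ways and repeat at 5 and 15 m. Keep ewes with consistently high raw rates together even if their software rank drops. Give the manager both rates for those pairs. Modelling companions jointly might help, but that remedy is untested for this purpose.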